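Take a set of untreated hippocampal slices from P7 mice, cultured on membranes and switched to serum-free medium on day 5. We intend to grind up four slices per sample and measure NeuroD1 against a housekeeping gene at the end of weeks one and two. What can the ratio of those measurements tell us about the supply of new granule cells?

Measure doublecortin (DCX) instead, normalized to S12 and divided by its level in freshly cut slices.

A slice's signal is the sum of each cell type's number multiplied by its transcript per cell. That sum tracks neurogenesis only if it changes as production changes. NeuroD1 fails this condition, for reasons still unsettled: it stays roughly constant while production falls about tenfold. DCX declines, though less steeply than production, so it supplies direction only. Since DCX roughly halves by day 3, a later denominator conceals much of the change. Anchor every ratio at day 0.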